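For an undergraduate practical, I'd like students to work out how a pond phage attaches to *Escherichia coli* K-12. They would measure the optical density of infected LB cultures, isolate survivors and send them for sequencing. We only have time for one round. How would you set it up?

Resistant mutants take over only when sensitive cells are strongly suppressed, and that can depend on the medium. Some LUZ24-like phages kill *Pseudomonas aeruginosa* PAO1 too weakly in LB for selection, but clear it in acetate minimal medium, yielding mutants without the Psl receptor. Labs' findings are mixed, and this isn't established for *E. coli*.

Before term, follow OD600 in both media with and without phage, making sure the uninfected cultures grow. Keep LB if it clears and gives confirmed receptor mutants. If only minimal medium clears, give the class that.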